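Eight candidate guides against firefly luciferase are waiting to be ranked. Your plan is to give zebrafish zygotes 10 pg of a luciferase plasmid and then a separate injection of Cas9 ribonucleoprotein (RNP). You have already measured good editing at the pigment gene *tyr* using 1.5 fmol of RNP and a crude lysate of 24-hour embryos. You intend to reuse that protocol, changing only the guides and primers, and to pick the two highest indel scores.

**1. Why might the *tyr* protocol fail here?** Chromosomes are nuclear, whereas much injected plasmid apparently lingers outside nuclei, unedited. Crude lysis mixes those copies into your measurement.

**2. Which sample should you sequence?** Use purified nuclei. Grind chilled embryos, spin, and remove the supernatant. Pellet the resuspended material through a 1 M sucrose cushion twice, then lyse it.

**3. Would extra RNP suffice?** Probably not. Use about 3 fmol, but removing cytoplasm matters most. Because support is thin, confirm that a cloned *tyr* target shows editing in your preparation.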